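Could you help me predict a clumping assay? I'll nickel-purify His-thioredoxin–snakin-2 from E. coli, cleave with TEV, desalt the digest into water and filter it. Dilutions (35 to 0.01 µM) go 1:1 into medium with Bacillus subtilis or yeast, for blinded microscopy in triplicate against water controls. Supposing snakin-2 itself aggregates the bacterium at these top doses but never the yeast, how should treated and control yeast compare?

Your yeast will meet more than snakin-2, because desalting keeps the other proteins and an ordinary sterilizing filter passes them. The main passenger is His-thioredoxin, roughly equimolar with the peptide, so up to about 17.5 µM after mixing if 35 µM is your starting dilution. To clump yeast, it would have to bridge cells or substantially change their surfaces. Thioredoxin is a small, highly soluble, acidic protein with little reason to stick to negatively charged yeast walls, and without a regenerating reductant it has little capacity to alter wall disulfides. I would not expect it to cause clumping or perforation at this level. TEV is sequence-specific and normally a minor component, so it is a weaker candidate still.

The small molecules deserve a thought too. Leached nickel, imidazole and any EDTA or reductant from the digest could affect growth or metal-dependent flocculation. They would have to survive desalting in appreciable amounts, however, and are then diluted into medium, so traces are unlikely to matter. Adding water halves the medium's strength, but it does so equally in your controls.

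Finally, moving a digest into water can precipitate some protein, and particles can gather cells or resemble clumps. Filtering afterwards removes that material. Fresh precipitation in the medium would have to be quite heavy to mislead you under the microscope, which is unlikely with such a soluble carrier at a few tenths of a milligram per millilitre.

On your supposition, treated yeast should look like the water controls for clumping across the whole series, with the same background of single cells, budding pairs and occasional small clusters, while Bacillus aggregates at the top doses. That would not show that the yeast are unharmed, since snakin-2 could affect their viability without aggregating them.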